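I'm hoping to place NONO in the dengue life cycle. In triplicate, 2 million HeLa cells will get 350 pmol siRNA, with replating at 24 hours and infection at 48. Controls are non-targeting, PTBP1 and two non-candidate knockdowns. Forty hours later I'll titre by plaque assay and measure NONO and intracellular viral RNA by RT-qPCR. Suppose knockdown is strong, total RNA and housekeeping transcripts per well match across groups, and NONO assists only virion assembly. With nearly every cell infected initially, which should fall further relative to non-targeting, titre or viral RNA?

Incoming genomes are translated and copied, after which each new RNA can remain in replication or translation, decay, or be packaged and exported. RT-qPCR counts what stays in the cells, whereas plaques count only the small share released in infectious particles. An assembly defect cuts that share while leaving RNA synthesis intact.

Fewer particles could mean fewer secondary infections over forty hours, pulling RNA down too. That requires a substantial pool of uninfected cells, however, and nearly all are infected at the outset.

Knockdown might also lower yield by making cells unhealthy. Cell loss or sickness sufficient to cut yield severalfold should generally reduce total RNA or housekeeping transcripts per well, and both match. Subtler stress remains possible, but is unlikely to reverse the ordering, and the non-candidate knockdowns help reveal general effects of silencing.

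Titre should therefore fall further. Intracellular viral RNA should stay near the non-targeting level, or rise slightly if unpackaged genomes accumulate, so plaque-forming units per viral RNA copy will drop. That pattern would place NONO after RNA replication, consistent with assembly, although defective release or maturation would look similar.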